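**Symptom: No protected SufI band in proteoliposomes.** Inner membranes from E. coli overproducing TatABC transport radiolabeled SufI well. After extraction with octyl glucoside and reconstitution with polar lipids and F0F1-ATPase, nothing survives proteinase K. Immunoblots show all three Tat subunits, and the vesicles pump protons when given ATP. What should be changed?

Add back the glycolipid MPIase. Tat transport needs it, and even extracts of active membranes supply too little after reconstitution. Octyl glucoside can stay.

Prepare donor liposomes containing purified E. coli MPIase and dioleoylglycerol, each at 25% of phospholipid. Combine four parts proteoliposomes with one part donors, by phospholipid, to reach about 5% each. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Repeat the assay beside a control fused with dioleoylglycerol-only liposomes. Include precursor-sized bands when dividing protected signal by input, because the signal peptide may remain attached.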